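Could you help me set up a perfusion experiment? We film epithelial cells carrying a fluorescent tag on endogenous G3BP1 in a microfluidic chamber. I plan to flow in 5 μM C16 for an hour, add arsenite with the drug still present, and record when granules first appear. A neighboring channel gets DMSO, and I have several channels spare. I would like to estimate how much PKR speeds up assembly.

Most people would subtract the two onset times and call the difference PKR's contribution, expecting little because arsenite favors HRI. You may instead have no onset to time. Your pretreatment can almost completely prevent granules despite normal eIF2α phosphorylation. It also displaces HuR and TIA-1 from the nucleus, much as actinomycin D does, and your movies will not show that.

Use the spare channels to fix cells just before arsenite and at the endpoint, with DMSO partners. Stain HuR and calculate each cell's average nuclear over average cytoplasmic brightness. A drop relative to DMSO is your warning. Costain endogenous YB-1, score granule area times brightness above local background, and measure phospho-eIF2α in parallel.

Next, take advantage of perfusion. Stress C16-treated cells with 2.5 μg/ml puromycin and 10 μM VER-155008, then withdraw only C16. Fix at intervals to see whether granules and nuclear HuR recover together over roughly an hour. This association is known from just one cell line and does not prove causation.

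For your timing estimate, use PKR depletion or a dose verified to inhibit PKR without shifting HuR.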